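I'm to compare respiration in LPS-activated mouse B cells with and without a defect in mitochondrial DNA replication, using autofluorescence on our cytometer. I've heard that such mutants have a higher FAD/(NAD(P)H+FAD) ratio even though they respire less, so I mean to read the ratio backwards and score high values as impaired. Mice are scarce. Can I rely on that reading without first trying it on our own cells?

No, I can't. These mutants can keep near-resting NAD(P)H after activation, which lifts their ratio above that of controls, the opposite of what acute inhibition does. But results differ between labs, so I need to establish the direction here before I score anything.

I'll prepare resting and activated cells of each genotype, activating with 10 µg/ml LPS for 72 hours. The resting samples will show me whether mutant NAD(P)H has stayed near its starting level. I'll compare subsets matched by surface markers and include unrecombined cells from the same culture if we have them.

The cells need 45–60 minutes in glucose-free assay medium at 37 °C and 5% CO2 before I run them at 20–22 °C. I'll excite at 355 nm, collect NAD(P)H at 450/50 and FAD at 560/40, and calculate FAD/(NAD(P)H+FAD) from live-cell medians. Separate aliquots will get 10 mM glucose. Glucose lowers the mutant ratio and may narrow the gap, so I mustn't pool the two conditions.

The step that matters most is reading scatter-matched cells before and after 10 µM oligomycin. Without glucose, I expect NAD(P)H to rise in activated controls and stay flat in mutants. Healthy resting cells can stay flat too, so a missing rise counts only when controls in the same state and medium respond.

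If my activated controls don't respond, I'll check dose, activation and viability. If both genotypes respond, I won't infer a defect from ratios alone. If the mutants don't start with higher ratios, I'll drop the backwards reading. If they start higher and only controls respond, I'll suspect a defect and confirm it by oxygen consumption.

Should there be too few cells for all this, I'll report both fluorescence signals without ranking respiration. My first mutant and control pair goes to the trial.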